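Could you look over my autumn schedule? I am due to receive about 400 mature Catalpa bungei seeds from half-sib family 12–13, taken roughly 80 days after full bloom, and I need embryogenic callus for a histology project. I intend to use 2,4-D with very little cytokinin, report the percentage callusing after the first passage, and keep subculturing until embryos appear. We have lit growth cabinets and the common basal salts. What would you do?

An early callusing percentage would count as successes cultures that are going to die. With your mature embryos, that 2,4-D recipe makes brown callus only, and further passages will not rescue it. Here is the schedule I would follow.

1. Make MS with 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8. This switch matters most. Going up to 2.0 mg/L BA gives similar green callus but more browning.

2. Plate the embryos whole, aseptically, at 25°C. Set the cabinet to 16-hour days at about 40 µmol/m²/s. That is my best bet for induction, as tissue normally needs light to green, but it is not an established optimum.

3. When the cotyledons, hypocotyl and plumule emerge, separate them and grow them on the same medium. Subculture every three weeks.

4. On day 20, write down three counts: green, yellow and brown. A bit more than half the explants should have green callus.

5. Select the green, compact callus. It can give embryos and plantlets, though it has not been shown to outperform yellow. Place it on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16-hour days at about 50 µmol/m²/s. Close to half should turn yellow-green and compact. Both MS and Woody Plant Medium do clearly worse here.

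6. Shift the yellow-green pieces to ordinary MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Do change the salts, because DKW with those hormones yields no embryogenic callus. Allow up to about six weeks for around one in seven to convert.

Taken together, these rates suggest only three or four embryogenic calli for every hundred explants. Put all your sound embryos on the BA and NAA medium, and book histology time for after the final stage.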